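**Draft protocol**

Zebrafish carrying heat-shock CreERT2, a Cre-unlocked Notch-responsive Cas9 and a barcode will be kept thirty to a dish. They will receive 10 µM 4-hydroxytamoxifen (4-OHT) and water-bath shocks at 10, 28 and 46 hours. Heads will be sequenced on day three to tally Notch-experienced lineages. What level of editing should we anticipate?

**Comments**

The draft equates exposing all cells with activating all cells. Any that escape are counted anyway and pull the estimate down. Cultured cells given a plasmid mixture show this pattern: for unknown reasons, many express only part of it, lowering the apparent output per cell.

Here the escapers keep Cas9 locked, probably because each shock provides CreERT2 only fleetingly. Anticipate little more than the single-shock yield, about 20% in juvenile brain cells and probably less in whole heads, with many Notch-experienced lineages scored as naive. Dense pulsing gives about 80% in juvenile brain cells with no evident rise in deaths, though these estimates are preliminary and non-neural tissue will dilute the figure in heads. Revise as follows:

1. At eight hours, heat to 37°C for 35 minutes, then leave overnight in 10 µM 4-OHT.
2. At 24 hours, transfer single embryos to PCR tubes holding 100 µl of that solution.
3. Run 16 cycles of 37°C for 25 minutes and 28.5°C for 45, refreshing the drug after cycle four.
4. Finish with four hours in dishes of 4-OHT, then wash.
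5. Sequence alongside single-shock siblings, keeping short amplicons because deletions lengthen.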